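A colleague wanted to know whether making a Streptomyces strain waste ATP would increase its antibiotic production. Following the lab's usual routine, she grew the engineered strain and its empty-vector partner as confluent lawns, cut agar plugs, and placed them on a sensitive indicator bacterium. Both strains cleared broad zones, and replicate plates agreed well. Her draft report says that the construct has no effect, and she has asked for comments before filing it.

The broad zone around the control plug is the warning sign, because it shows that the baseline is already high. A confluent lawn probably starves early, giving the control the very energy shortage that the construct was meant to create. The most useful change is therefore to plate far fewer spores.

1. Pour exactly 20 mL of R2YE into each 9 cm dish, since volume sets the food available per spore. Omit added phosphate, leaving about 1 mM. Extra phosphate is a poor way to quiet the control, as it can repress both strains.
2. Adjust each strain to 10⁴ viable spores per mL and spread 100 µL to deliver 10³ spores. Resist adding more to fill the plate sooner.
3. Prepare plates with 10⁴ and 10⁵ spores too. The density effect is thinly documented and findings differ between laboratories, so check where, or whether, this control turns on.
4. Grow at 28 °C and cut plugs from areas of similar coverage at 72 hours. For an unfamiliar strain, add 48 and 96 hours.
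5. Determine dry biomass from parallel cultures on cellophane. An ATP drain can increase growth, and more mycelium could explain part of a larger zone.
6. Select a density and time that give reproducible growth of both strains and small control zones, then repeat the comparison independently. If the control remains strongly active, reduce the inoculum or sample sooner.

Zone diameter follows roughly d = a + b·log₁₀(C), where C is concentration. Obtain b from an extract dilution series and convert the diameter difference, Δd, to a production ratio of about 10^(Δd/b), assuming similar active compounds.

Even zones that look alike can hide large chemical differences. Before reporting no effect, she should extract both mycelium and agar and compare the strains on a single LC-MS instrument.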